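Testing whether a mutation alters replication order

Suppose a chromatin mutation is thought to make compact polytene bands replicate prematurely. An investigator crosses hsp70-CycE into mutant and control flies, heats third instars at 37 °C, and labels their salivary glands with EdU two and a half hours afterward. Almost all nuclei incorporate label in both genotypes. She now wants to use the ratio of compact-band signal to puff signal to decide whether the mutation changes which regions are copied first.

This ratio rises as S phase advances, so it reveals altered order only when nuclei are compared at the same stage. Complete labeling gives no such assurance. Following 37 °C, entry is slow and dispersed, probably because cells escape a transcription block at different times. A genotype that merely started sooner could appear to copy its bands prematurely.

The investigator should prepare new material with a 30-minute pulse at 35 °C, which compresses entry into roughly 20 minutes. She should use animals just short of pupation, since natural S phases in younger glands also label compact bands. After 70–90 minutes at room temperature, glands are dissected, incubated for 7–10 minutes in 4 µM EdU in PBS, and fixed directly.

The advantage is documented only qualitatively, and timing may vary with genotype. Each line therefore needs samples at ten-minute intervals between 60 and 100 minutes, with stage-matched unheated controls. Ratios are then compared at equal intervals after each line's first induced labeling. Any band that seems to have shifted should also be examined during natural S phase.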